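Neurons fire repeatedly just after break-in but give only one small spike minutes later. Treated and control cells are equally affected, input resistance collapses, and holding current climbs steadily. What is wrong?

Most likely you are losing the seal or the membrane is deteriorating. The growing leak shunts your current and depolarizes the cell, inactivating sodium channels. Since controls fail too, look at the recording conditions, in this order.

- The pipette may be drifting. Watch the tip for five minutes under high power, then secure the holder and tubing, replace worn gaskets and slow the perfusion. Release all suction after break-in.
- The internal may be wrong, especially if cells swell, shrink or bleb. Try a fresh batch at pH 7.2 to 7.3 and about 10 mOsm below the bath, with 4 mM MgATP and 0.3 mM GTP, kept on ice.
- Dialysis may be opening potassium channels through ATP loss or calcium loading. Check the ATP and EGTA.

To separate these quickly, run a voltage ramp at break-in and again after the decline. Added current reversing near 0 mV suggests leak, whereas reversal near -90 mV indicates potassium channels. Then try a colleague's working internal on the same culture.

If the rig is steady and good internal doesn't help, try perforated patch with amphotericin B, or shorten the digestion if the cells seem fragile. Exclude the deteriorated sweeps, because they could pass for a drug effect.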